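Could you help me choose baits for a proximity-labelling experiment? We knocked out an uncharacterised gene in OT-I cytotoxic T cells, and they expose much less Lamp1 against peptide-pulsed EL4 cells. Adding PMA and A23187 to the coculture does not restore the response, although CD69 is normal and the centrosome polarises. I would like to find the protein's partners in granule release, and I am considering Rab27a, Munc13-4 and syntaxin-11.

Test adhesion before choosing baits. The drugs bypass TCR signalling, but robust degranulation still needs integrin-mediated contact, which can fail despite normal CD69 and centrosome polarisation.

Measure Lamp1 with drugs plus targets, subtract the drugs-only value, and count conjugates by flow cytometry. If only that increment and conjugation fall, examine ICAM-1 binding and integrin pulling, and consider talin as bait. Your granule baits make sense if contact is intact, especially if drugs-only secretion falls. Results differ between laboratories, so check that LFA-1 blockade removes the increment in your control cells.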